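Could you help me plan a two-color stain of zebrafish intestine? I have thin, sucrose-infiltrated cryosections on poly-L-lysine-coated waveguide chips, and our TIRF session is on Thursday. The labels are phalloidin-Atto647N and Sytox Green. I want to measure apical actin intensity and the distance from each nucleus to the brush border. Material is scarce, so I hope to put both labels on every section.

Yes, put both on the same section. The combination that calls for separate chips is phalloidin with a CellMask membrane dye, which leaves dense spots of actin label on the waveguide. Your second label is a nuclear stain, and phalloidin combines cleanly with those. There is also no reason to replace Atto647N, since that artifact depends on the pairing with membrane dye.

1. Begin by removing the sucrose-methylcellulose with three changes of PBS, 10 minutes each, at 37 °C. Give this step the most care, because residue hides binding sites and would make your intensities uneven. If staining differs between sections, tune this wash before anything else. For some preparations, 20 minutes at 0 °C works.
2. Cover the tissue with phalloidin diluted about 1:100 in PBS, and leave it for 15 minutes at room temperature.
3. Rinse in two changes of PBS lasting 5 minutes each.
4. Apply Sytox Green at 1:500 to that same section for 10 minutes, repeat the two rinses, and mount.
5. Choose exposures that leave the brush border unsaturated, and record both channels in each field. Keep the settings constant across the sections you will compare. You can start recording straight away, because the preliminary bleach used for membrane imaging deals with chip-bound membrane dye, and you have none.
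6. Make the ordinary quality checks. Actin should form a bright band facing the lumen, the nuclei should lie deeper in the epithelium, and the waveguide beside the tissue should look clean. Leave out folded or lifted areas, since excitation reaches only about 150 nm above the surface.
7. Outline the apical band, subtract local background, and take its mean intensity. Measure the distances to the nuclei on the overlay, choosing cells cut along their long axis.

One chip per section saves your material and gives you both measurements from the very same cells.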